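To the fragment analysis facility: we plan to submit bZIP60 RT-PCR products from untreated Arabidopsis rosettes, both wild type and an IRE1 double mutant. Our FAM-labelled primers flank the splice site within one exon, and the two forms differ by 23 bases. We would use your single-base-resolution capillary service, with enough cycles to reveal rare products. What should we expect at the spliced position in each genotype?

Thank you for the details. Clients usually ask whether the two products will separate, but 23 bases is ample at that resolution.

Look earlier, at the point where a catalyst meets an unusual structure. It may produce something besides the intended product, and an instrument cannot tell where a molecule came from. Enzymologists see this when extra iron in an assay, probably by cleaving a fragile peroxide ring, leaves an isomer that they mistake for the enzyme's own product.

For you, the polymerase is the active ingredient and the double hairpin is probably the weak spot. PCR can produce a small, reproducible spliced-size peak from wholly unspliced bZIP60, so expect one in both genotypes. Read at face value, it would suggest basal activity in the wild type and IRE1-independent splicing in the mutant.

Please include replicate genomic DNA reactions, approximately matched for unspliced template and amplified identically. We'll load them on the same run so that you can subtract their signal. Water and no-RT controls cannot substitute. Send template dilutions as well, since your cycling may saturate the unspliced peak. If it does, process a series of about 1 to 1,000 spliced RNA copies like the samples, and report corrected copies per microgram instead of percentages. The mutant should correct to about zero. If the wild type does too, write "no splicing detected above background".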